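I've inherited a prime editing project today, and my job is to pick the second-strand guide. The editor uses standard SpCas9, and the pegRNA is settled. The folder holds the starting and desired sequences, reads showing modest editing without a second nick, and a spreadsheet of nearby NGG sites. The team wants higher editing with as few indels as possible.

I could just take spreadsheet entries 40–100 bases from the pegRNA nick. But those would cut the starting allele too, so both strands could be open together. I want the second nick to depend on the edit, as in PE3b. That confines me to a tiny window, where there may be no NGG at all. SpCas9 also reads NAG, albeit weakly, so the spreadsheet omits roughly half my possible sites.

I'll redo the search on the desired sequence, opposite the pegRNA strand, with both PAMs. For each 20-base protospacer, I'll ask whether editing changes it or supplies its PAM. A fresh PAM or a mismatch near the PAM should discriminate best. Closeness to the first nick won't disqualify anything. Those guides get tested first, and the distant NGG entries become my reserve.

I shouldn't assume an NAG guide will work, given how little evidence there is. A dead guide would also give beautifully low indels. I'll therefore sequence replicates beside untreated and pegRNA-only samples, set an indel ceiling beforehand, and insist on a real gain in correct reads. Without that, I'll recommend leaving the second guide out.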